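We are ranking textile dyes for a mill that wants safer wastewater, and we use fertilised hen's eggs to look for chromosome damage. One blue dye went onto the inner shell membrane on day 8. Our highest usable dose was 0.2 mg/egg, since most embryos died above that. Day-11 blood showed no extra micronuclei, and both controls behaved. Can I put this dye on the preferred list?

Retest it first with a single application on day 9, still collecting blood on day 11. When toxicity caps the dose below 1 mg/egg, day-8 embryos may die at doses too low to induce micronuclei. A day later they may tolerate roughly two to ten times more, so redo the range-finding, going beyond 2 mg/egg if solubility permits, and test up to the new limit. Keeping your old doses wastes that gain, and daily dosing offers no demonstrated detection advantage. Few compounds support this approach, so let your range-finder show whether tolerance really rises.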